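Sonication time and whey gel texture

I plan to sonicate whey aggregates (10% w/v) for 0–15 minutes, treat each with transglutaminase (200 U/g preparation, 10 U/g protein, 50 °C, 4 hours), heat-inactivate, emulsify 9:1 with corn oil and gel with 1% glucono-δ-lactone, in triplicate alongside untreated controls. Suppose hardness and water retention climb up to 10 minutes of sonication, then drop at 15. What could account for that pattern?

The enzyme preparation brings carrier material that could alter firmness or hold water. At 10 U/g protein and 200 U/g preparation, it adds 50 mg per gram of protein, or about 0.5% w/v. That could contribute slightly to a difference from enzyme-free controls. However, every sonication time receives the same amount, after sonication, so its direct contribution cancels across the series. Producing a peak would require a strong, reversing interaction from a minor ingredient, which is unlikely.

Heat does not cancel in the same way, because longer sonication warms the sample more. It would need to approach roughly 70 °C to cause much further denaturation. That is unlikely with ordinary cooling, and milder warming should matter little for already aggregated protein that subsequently undergoes four hours at 50 °C and heat inactivation.

The likeliest explanation is a real optimum in aggregate structure. Up to 10 minutes, cavitation breaks aggregates apart and exposes hydrophobic patches and the glutamine and lysine residues used by transglutaminase. Better cross-linking and oil droplet coverage then give a finer, stronger network on acidification, with small pores that retain water. By 15 minutes, the exposed surfaces probably reassociate through hydrophobic contacts and disulfide bonds, burying reactive sites and producing a coarser, weaker, leakier gel. This explanation predicts the smallest particles before enzyme treatment, and the greatest cross-linking afterwards, near 10 minutes.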